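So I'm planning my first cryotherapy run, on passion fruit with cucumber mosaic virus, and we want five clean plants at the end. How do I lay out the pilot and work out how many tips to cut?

I'd budget about 120 tips for a pilot and provisionally 150 for the main run. The number to freeze is your target divided by the product of the regrowth, virus-free and weaning rates. Using planning guesses of 30%, 30% and 80%, five plants need about 70 tips. That only gives five on average, so double it.

1. Confirm infection by RT-PCR, check for other viruses, especially potyviruses, and multiply the donors. Keep some as positive controls.

2. Make sure untreated 1 mm tips with two or three leaf primordia will grow, since passion fruit can be reluctant. MS with about 0.5 mg/L BAP is a reasonable start.

3. Use droplet vitrification. Preculture overnight on 0.3 M sucrose, load for 20 minutes in 2 M glycerol with 0.4 M sucrose, then compare 20, 40 and 60 minutes in PVS2 on ice.

4. Allow 24 frozen tips and 12 unfrozen controls per exposure, plus 12 untreated tips overall. Spread these over three days, with every treatment on each day.

5. Plunge on foil strips into liquid nitrogen, then warm straight into 1.2 M sucrose at room temperature and leave for 20 minutes. Recover in darkness for about five days, moving to fresh medium after the first.

6. Count actual shoots at eight weeks. Poor unfrozen controls suggest solution injury, so shorten the exposure. Good controls with poor frozen tips suggest too little dehydration or slow warming.

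7. Test each line once it has enough leaf, then size the main run from the treatment giving the most clean shoots per tip cut. Retest after three to six months in aphid-proof housing, since early negatives can relapse.

If the tips can't tolerate PVS2, try encapsulation dehydration. If they grow but stay infected, give donors three to four weeks at about 35°C before cutting.

Unless you need five independent lines, one confirmed clean line can be multiplied, so the pilot may finish the job.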